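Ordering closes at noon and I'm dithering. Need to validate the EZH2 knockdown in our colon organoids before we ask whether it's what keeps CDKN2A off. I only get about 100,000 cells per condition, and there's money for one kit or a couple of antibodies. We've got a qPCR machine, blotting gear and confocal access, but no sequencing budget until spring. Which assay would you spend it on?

I'd do a western, and buy knockout-validated antibodies against EZH2 and H3K27me3. The first confirms knockdown, and the second shows whether the mark has fallen globally.

Your 100,000 cells should cover one or two lanes. Remove the matrix thoroughly, lyse directly in about 25 µl of sample buffer, and run a gradient gel. Transfer to 0.2 µm membrane and cut it to probe both targets, normalizing to borrowed total H3 antibody or a total protein stain. If the signal is weak, switch to confocal staining, so choose antibodies validated for both uses, and ideally CUT&RUN.

Harvest five to seven days into the knockdown, since the mark fades largely through division. Put any change toward qPCR primers for EZH2, p16 and ARF.

If CDKN2A stays off, residual EZH2 may still be acting there despite a convincing blot. Before ruling it out, check that both protein and mark have left the locus, using CUT&RUN qPCR when funds allow.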